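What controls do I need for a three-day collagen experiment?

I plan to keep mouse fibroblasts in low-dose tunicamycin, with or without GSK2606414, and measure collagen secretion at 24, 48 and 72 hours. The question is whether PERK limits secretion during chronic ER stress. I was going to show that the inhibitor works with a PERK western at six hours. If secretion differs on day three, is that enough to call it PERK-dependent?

No. You need to see both PERK and IRE1α on day three. In Zika-infected human lung epithelial cells, GSK2606414 blocks PERK and spares IRE1α at 24 hours, but it also partially lowers IRE1α phosphorylation at 48 and 72 hours. An early blot misses that, as does a PERK-only blot at any time. Whether it happens in fibroblasts under prolonged chemical stress is unsettled, so don't assume selectivity.

1. Set up lysate wells beside your secretion wells for all three days. Include stressed and unstressed cells, each with drug or matched DMSO. Start at 1 μM drug, confirm viability, and run three independent repeats.

2. Lyse in 4% SDS, 125 mM Tris pH 6.8, with protease and phosphatase inhibitors. Freeze the earlier samples and run the 72-hour set first.

3. Blot PERK, phospho-IRE1α and total IRE1α. Read PERK phosphorylation by its band shift. Don't substitute ATF4 or spliced XBP1, which fade in the infected lung cells even without drug while the sensors stay phosphorylated.

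4. Using low exposures, divide phospho-IRE1α by total IRE1α, and divide that ratio by the one for unstressed DMSO cells from the same day. Compare drug with vehicle in the stressed cells.

5. Look for blocked PERK with unchanged phospho-IRE1α, which makes this confound unlikely at 72 hours. Then blot the frozen samples for any other day you intend to interpret.

6. If phospho-IRE1α falls, use the earlier lysates to find when the fall begins, and try the drug in stressed PERK-null cells. A drug-induced drop there indicates off-target action.

The blots tell you how to word the result, although they cannot remove a second effect. Call the collagen change PERK-dependent only on days when PERK is blocked and IRE1α is spared, and report days when both fall as the effect of a treatment that lowers phosphorylation of both sensors.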